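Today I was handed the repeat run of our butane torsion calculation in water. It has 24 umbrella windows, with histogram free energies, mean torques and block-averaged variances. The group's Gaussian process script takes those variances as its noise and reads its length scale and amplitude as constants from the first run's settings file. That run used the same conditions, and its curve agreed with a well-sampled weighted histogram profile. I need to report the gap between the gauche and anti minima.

Can I use the block variances as they stand? I would worry if the script were learning its kernel, because noise that omits model mismatch can drive the length scale down as the fit chases residuals. I would then infer separate noise variances for values and torques too.

But my length scale is a constant that already works for this system, so nothing can drive it down. I will run the script unchanged, look over the residuals as usual, and subtract the anti minimum from the gauche minimum.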